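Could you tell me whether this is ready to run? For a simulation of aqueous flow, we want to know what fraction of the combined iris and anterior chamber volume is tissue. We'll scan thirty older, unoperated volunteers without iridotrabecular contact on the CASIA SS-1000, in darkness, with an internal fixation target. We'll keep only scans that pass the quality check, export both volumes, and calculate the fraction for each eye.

The acquisition is fine, but the analysis needs one more stage. You are forming a ratio from two automatically outlined regions, and their boundaries aren't equally easy to see. Errors cancel in a ratio only if both parts are off by the same proportion. A small region with obscure edges can lose a large share of itself while its bigger neighbour hardly changes, and an image quality check won't detect it.

Your small region is the iris, whose root is probably masked by pigment and whose tip merges with the lens. The chamber happens to err slightly the other way. Both errors lower your tissue fraction, so the simulated eye would contain too little iris.

Expect the software to miss 3-3.5 µL of iris, around 7-10%, and to overstate the chamber by only about 1%. Before exporting, go through every radial slice. Extend the iris to the ciliary body junction, the pupil margin and the outer border of the posterior pigment epithelium. Bring the angle recess forward to its true apex, since it tends to be placed on the ciliary body, and correct the anterior lens surface. Ask someone else to review the outlines, then recompute both volumes and calculate your fraction from the corrected pair.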